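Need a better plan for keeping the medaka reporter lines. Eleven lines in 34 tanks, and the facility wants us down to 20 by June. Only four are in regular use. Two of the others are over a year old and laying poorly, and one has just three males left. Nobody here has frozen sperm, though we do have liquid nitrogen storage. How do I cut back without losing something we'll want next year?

I'd keep all eleven lines alive through June and freeze sperm as a backup. Three tanks for each of the four working lines and one for each of the other seven comes to 19, leaving one for turnover. Ask whether nursery tanks count, since you'll need overlapping generations.

Start this week with the three vulnerable lines. Give each of the three remaining males young wild-type females, and outcross the two old lines too, using their males, since poor laying is often down to the females. Keep them at 26 to 28 °C on 14 hours of light, feed well with brine shrimp, and collect eggs each morning. Screen for the reporter and aim to raise 20 to 30 carriers per line. Allow two to three months to maturity, and keep the parents until the offspring have bred. If two weeks bring no fertile eggs, swap the females and arrange help with IVF.

Meanwhile, have someone learn sperm freezing on spare wild types. The usual medaka method uses dissected testes, so don't risk those three males on it. NBRP Medaka in Japan is the place to ask about protocols and depositing lines, which may be easier than doing it yourselves. Bank several males per line, split the samples between two dewars if you can, and only retire a line once a thawed sample has given embryos with the right expression pattern.

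Get the first space back by removing surplus and older duplicate tanks from the healthy lines. Then ask everyone what they expect to need next year, and check which lines can be reordered. Unused, replaceable lines can go first, while anything unique should stay swimming until its test thaw passes. Recovery from sperm takes about three months to give breeding adults.

Single-tank lines are easily lost by quietly growing old, so label each with a date to breed again at about six months.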